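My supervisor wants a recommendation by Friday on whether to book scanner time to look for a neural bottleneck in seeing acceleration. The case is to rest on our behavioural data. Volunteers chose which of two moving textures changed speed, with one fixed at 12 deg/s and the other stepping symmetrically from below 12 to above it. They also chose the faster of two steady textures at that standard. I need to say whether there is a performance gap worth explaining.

Book the scanner only if a gap remains with change thresholds scored as (v_end − 12)/12. Our volunteers could be comparing final speeds, which differ by half the step. Counting all of it would give equally sensitive people thresholds roughly 1.4 to 2 times higher, or more if I divided by the initial speed, and we could spend the budget explaining arithmetic. I will refit, set those thresholds against (v_test − 12)/12 at matched accuracy, and calculate each person's ratio. I will back the booking if the group's confidence interval clears 1.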